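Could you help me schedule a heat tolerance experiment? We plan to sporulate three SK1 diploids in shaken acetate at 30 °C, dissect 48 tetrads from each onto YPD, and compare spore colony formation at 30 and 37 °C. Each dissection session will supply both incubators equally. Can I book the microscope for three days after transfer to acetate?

Variation in digestion or handling often troubles viability comparisons, but dividing every session between the temperatures takes care of that.

When a routine method meets an extreme condition, I check whether it will still deliver on time, since methods can have narrower limits than organisms. SK1 forming spores at 37 °C nearly fails in liquid, though it succeeds on agar, and that would leave you little to dissect.

But that problem requires heat during sporulation. Your cells complete meiosis at 30 °C and meet 37 °C only as finished spores. Use your flasks as usual and book from day three. Allow enough sessions for 144 tetrads, sending 24 per diploid to each incubator, and score colonies two to three days later.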